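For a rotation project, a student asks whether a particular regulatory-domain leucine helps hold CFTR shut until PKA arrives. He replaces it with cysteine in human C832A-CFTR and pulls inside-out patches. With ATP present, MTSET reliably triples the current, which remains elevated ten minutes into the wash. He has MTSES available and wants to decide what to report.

**Question 1. Does the tripling implicate this position?**

No. Expect MTSET to boost C832A alone two- to threefold, with or without PKA. Responsive positions climb nearer ten- to twentyfold before PKA.

**Question 2. What would implicate it?**

Its leak-subtracted ratio of current after MTSET to current before must significantly exceed that of identically treated C832A.

**Question 3. Could MTSES settle the matter?**

No. Even 50 µM inhibits the background profoundly, and washing brings no recovery. Laboratories have had differing results, so he should confirm both background effects on his rig.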